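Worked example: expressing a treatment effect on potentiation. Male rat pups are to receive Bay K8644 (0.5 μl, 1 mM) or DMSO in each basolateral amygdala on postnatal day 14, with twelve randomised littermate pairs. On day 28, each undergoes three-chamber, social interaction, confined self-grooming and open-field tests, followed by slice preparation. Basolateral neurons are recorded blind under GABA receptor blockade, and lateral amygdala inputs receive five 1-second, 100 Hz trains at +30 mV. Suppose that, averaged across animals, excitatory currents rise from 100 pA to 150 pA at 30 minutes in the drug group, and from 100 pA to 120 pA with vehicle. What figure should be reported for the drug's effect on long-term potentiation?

Potentiation is measured against each group's baseline, giving 50% with drug and 20% with vehicle. The matching 100 pA baselines mean that normalisation does not distort the comparison.

Behavioural testing could prime amygdala synapses, since perhaps an hour of handling and novelty precedes slicing, and stress effects can last hours. However, both groups undergo the same tests. Priming would have to differ by about 30 pA to explain the gap, and with randomised littermates any such systematic difference would itself follow from treatment. Dependence on testing remains possible, but it limits generalisation without invalidating this comparison.

Residual drug could enhance induction directly, but each side receives only 0.5 nmol. Even with a generous rough half-life of 12 hours, fourteen days allows 28 halvings, taking 1 mM to a few picomolar, far below active nanomolar concentrations.

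The figure to report is an increase in long-term potentiation of 30 percentage points at 30 minutes, or 150% versus 120% of baseline, in behaviourally tested animals. Its confidence interval should come from the littermate-pair differences.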